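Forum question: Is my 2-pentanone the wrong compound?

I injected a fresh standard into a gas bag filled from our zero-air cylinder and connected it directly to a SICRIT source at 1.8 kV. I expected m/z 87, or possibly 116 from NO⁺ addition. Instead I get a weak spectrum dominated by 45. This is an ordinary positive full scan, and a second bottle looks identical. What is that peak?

Best answer: Your standard is probably fine, and 45 is most likely C₂H₅O⁺, a fragment of protonated 2-pentanone. Very dry air need not switch this source to NO⁺ addition. It can keep transferring protons from m/z 29, probably N₂H⁺, which releases enough energy to fragment nearly all of your 87 without any collision voltage. That explanation is inferred, but you can test it. Look for 29 in a blank, then humidify the gas. The peak at 87 should return, and fragmenting it near 20 V in argon should give 45 again.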